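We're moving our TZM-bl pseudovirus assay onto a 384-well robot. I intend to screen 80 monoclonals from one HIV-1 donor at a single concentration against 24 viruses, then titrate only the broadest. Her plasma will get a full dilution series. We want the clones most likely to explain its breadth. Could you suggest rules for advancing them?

A quick hit list drawn at 50% inhibition could omit the clone you want. An antibody can follow plasma across strains while levelling off below 50% on most, and a robot applying that cutoff will call those strains resistant just as a manual assay would.

1. Screen in replicate, keeping the actual percentages. Include an irrelevant antibody and several weak neutralizers at the same concentration.
2. Advance clones that exceed 20% inhibition, clearly above the irrelevant control, on many plasma-sensitive viruses. This matters most, since discarded clones never get a curve.
3. Titrate them with the controls, because one dose cannot reveal a plateau. Go higher if inhibition is still climbing, and lower if it is flat but elevated.
4. If plateaus are low, score all 24 viruses at absolute IC20, where the curve crosses 20% inhibition. Export maximum inhibition, IC50 and IC80 too.
5. Flag calls wherever the irrelevant antibody reaches 20%, and verify that weak neutralizers stay narrow.
6. Compare positives with plasma ID50s beyond 1:100, and compute Spearman's correlation between IC20 and ID50.

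Shortlist clones with overlapping calls and strongly negative correlations, and carry on mapping other plasma targets.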